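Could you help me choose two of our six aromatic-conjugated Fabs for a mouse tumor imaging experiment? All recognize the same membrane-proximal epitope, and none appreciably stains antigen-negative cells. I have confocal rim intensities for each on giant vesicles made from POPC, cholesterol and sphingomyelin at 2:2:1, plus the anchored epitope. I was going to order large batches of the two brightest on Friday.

Hold the order, because your ranking may reward lipid sticking. Aromatic conjugates can bind bare, cholesterol-rich vesicles without epitope, whereas cells are probably shielded by their glycocalyx. Titrate 0–5 mol% DSPE-PEG2000 into peptide-free vesicles, and take the lowest level at which your stickiest conjugate's rim-to-background ratio matches unmodified Fab. Expect about 3 mol%, though that figure rests on one Fab. Rank all six again on coated epitope vesicles, requiring background readings on coated peptide-free and alanine-mutant controls. Confirm your two choices on cells with and without antigen, since affinities may differ there.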